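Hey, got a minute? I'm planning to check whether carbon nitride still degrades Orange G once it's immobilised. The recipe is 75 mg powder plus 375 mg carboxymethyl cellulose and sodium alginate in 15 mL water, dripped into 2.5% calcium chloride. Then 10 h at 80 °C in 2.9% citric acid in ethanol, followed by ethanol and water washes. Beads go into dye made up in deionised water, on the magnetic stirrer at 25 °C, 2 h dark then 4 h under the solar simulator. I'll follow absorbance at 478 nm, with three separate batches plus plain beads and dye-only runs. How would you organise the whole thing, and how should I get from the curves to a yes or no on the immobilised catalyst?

Calcium sets the alginate around the powder, and the citric acid cure tightens the network, so dye diffuses in while the much larger catalyst particles stay trapped. Could escaped powder do the work instead? That would take substantial shedding, which is unlikely from cured, washed beads over six hours in deionised water at 25 °C, with no phosphate or added sodium to strip the calcium.

For each batch, run loaded beads, an equal mass of plain beads and dye alone, keeping volume, concentration, stirring and lamp position fixed. Start within the linear absorbance range. Sample every 30 minutes, replacing evaporated water first, and confirm that the dark readings level off.

Take the end of the dark period as C₀, plot C/C₀, and fit ln(C₀/C) against time where it is linear. Dye alone measures photolysis, while plain beads add any continuing uptake by the polymer. If loaded beads beat both controls in all three batches by clearly more than the scatter, your answer is yes. Report the mean rate constants with standard deviations.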